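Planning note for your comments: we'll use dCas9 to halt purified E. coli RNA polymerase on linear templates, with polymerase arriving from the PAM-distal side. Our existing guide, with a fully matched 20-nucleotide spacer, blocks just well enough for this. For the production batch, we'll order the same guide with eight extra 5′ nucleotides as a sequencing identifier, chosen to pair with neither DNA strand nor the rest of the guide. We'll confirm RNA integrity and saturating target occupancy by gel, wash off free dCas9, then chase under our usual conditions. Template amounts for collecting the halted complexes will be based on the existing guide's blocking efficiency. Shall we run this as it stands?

The existing guide blocks only just well enough, so even a modest loss matters. Eight unpaired nucleotides leave all twenty spacer base pairs available, and the gels will cover degradation and incomplete binding. Misfolding is unlikely given the sequence design. But occupancy measures whether dCas9 sits on undisturbed DNA, where it can stay for hours, whereas blocking depends on what happens in the seconds or minutes while polymerase pushes on it.

From the PAM-distal side, polymerase meets the end of the R-loop that holds the guide's 5′ end. As it advances, it can rezip the DNA ahead of it, displacing the guide and collapsing the R-loop. That is why this orientation is leaky. The outcome is a competition between collapse and polymerase stalling or backtracking, and the identifier sits exactly where that competition begins.

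Could the tail add a useful obstacle? Eight flexible nucleotides seem a poor barrier, and they add no pairing. They do have to be accommodated at a crowded junction between the hybrid, the reannealing DNA and the protein, where they could encourage fraying or weaken the distal contacts. A change of only one kT in the barrier alters the collapse rate nearly threefold. As an illustration, that would turn 50 percent blocking into about 27 percent, while the binding gel still looked saturated. With free dCas9 washed away, displaced roadblocks would not be replaced either.

I therefore expect a real risk of more read-through and fewer halted complexes with the tagged guide. I'm moderately confident of the direction and unsure of the size. I wouldn't run production on the old efficiency. First compare both guides in a small chase under your usual conditions, measuring halted versus run-off RNA, and set template amounts from the tagged guide's result, keeping the original guide if it falls short.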